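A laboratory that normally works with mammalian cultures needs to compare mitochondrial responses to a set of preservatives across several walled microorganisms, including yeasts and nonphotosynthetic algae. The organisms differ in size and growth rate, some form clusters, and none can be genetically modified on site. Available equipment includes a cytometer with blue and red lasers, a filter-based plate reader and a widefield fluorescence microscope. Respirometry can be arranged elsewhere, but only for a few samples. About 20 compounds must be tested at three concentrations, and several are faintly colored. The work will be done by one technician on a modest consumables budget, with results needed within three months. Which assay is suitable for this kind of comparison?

I would use flow cytometry with the membrane potential dye DiOC6(3), plus propidium iodide to exclude damaged cells. Both are cheap and use the blue laser, and cytometry tolerates colored compounds better than plate assays. JC-1 is harder to compare because its aggregation depends on uptake, which varies between walled species. In the nonphotosynthetic alga Prototheca wickerhamii it may even respond backwards, with the uncoupler CCCP raising the red/green ratio. How general that is remains unclear, so trust a dye only in organisms where CCCP lowers its signal.

Spend two weeks validating each organism. Start with a million log-phase cells per mL and 10 to 50 nM DiOC6(3) for 20 to 30 minutes, since excess dye labels other membranes. Confirm mitochondrial staining under the microscope and signal loss with 10 to 50 µM CCCP. Grow yeasts on glycerol where possible, filter out clumps and gate singlets.

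Then test a quarter, half and one times each organism's MIC for one to two hours, in three independent cultures. Keep the pH fixed, because it governs weak acid preservatives, and include compound-treated, unstained controls. Scale responses between each organism's vehicle and CCCP values instead of comparing raw brightness. Save respirometry for a few key hits, as efflux and plasma membrane changes also shift the signal.

If an organism stains poorly, try rhodamine 123. For inseparable clusters, oxygen-sensing plates are better if your filters and budget allow. For fermenting yeasts, greater inhibition on glycerol than on glucose is a cheap cross-check.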